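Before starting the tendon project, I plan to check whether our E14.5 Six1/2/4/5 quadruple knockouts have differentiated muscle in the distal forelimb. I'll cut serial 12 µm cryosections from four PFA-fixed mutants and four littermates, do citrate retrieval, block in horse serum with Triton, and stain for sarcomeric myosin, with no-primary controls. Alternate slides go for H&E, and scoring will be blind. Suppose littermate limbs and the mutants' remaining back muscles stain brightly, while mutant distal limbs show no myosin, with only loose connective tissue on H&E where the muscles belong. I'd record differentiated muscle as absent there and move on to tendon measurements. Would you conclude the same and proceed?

Limb muscle begins as precursors that leave the somites, migrate into the bud and differentiate, and by E14.5 the normal forelimb contains fibres rich in sarcomeric myosin. In the mutants, those precursors could fail to migrate, die, adopt another fate or arrive and remain undifferentiated. Myosin staining would not separate these histories, but each leaves the distal limb without differentiated muscle, which is all you propose to record. Even delayed differentiation would leave that statement true at this stage.

If fibres had formed, their myosin would have to survive processing to be seen. It is an abundant protein assembled into filaments and crosslinked by PFA, so Triton is very unlikely to wash it away. Fixation could mask the epitope, or citrate retrieval could damage it, but bright littermate limbs show that the procedure works in this tissue. Bright back muscles show that it also works within the mutant embryos, ruling out poor fixation of those specimens or a general inability to make the antigen. The no-primary controls establish that those positive signals are not secondary antibody background.

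Fibres might still escape detection by expressing an isoform the antibody misses, lying between sampled levels or lifting off the slide during retrieval. The H&E slides address the first and last possibilities, since they depend on neither the antibody nor the heating step, and would show myotubes whatever myosin they contained. Finding intact loose connective tissue in the expected positions also shows that you are looking at preserved tissue with no muscle in it. Serial 12 µm sections leave little room for a small or displaced muscle to be skipped, and blind scoring of four embryos per group makes a consistent oversight implausible.

With the results you describe, there is no credible route by which differentiated muscle could be present and vanish from both readouts. I would reach the same conclusion, record it as absent from the mutant distal forelimb at E14.5, and proceed to the tendon measurements.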